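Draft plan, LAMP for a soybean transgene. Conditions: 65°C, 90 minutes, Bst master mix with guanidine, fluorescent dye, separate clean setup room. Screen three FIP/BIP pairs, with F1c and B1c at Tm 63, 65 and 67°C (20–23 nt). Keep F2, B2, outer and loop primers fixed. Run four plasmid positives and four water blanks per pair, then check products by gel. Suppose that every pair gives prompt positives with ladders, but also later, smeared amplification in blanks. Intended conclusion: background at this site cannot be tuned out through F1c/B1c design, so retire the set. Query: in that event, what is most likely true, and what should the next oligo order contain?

Late smears in blanks, unlike the prompt ladders in positives, point toward amplification built from the primers themselves. Carryover would usually reproduce the ladder, and the separate setup room makes it less likely still. Ninety minutes also gives slow artefacts ample time to appear.

The next issue is whether three failures exhaust F1c/B1c design. Arms of 20 to 23 nucleotides at one site share most of their sequence, and all three pairs have melting temperatures within two degrees of the reaction temperature. They amount to nearly the same design tested three times. A shared failure could come from the fixed primers or the F2 and B2 ends, but it could equally reflect something common to all these long, stable arms.

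Those arms let a copied strand fold back and prime itself, which can sustain accidental products as well as the intended one. Much shorter arms would weaken that step and remove bases available for unwanted pairing. The obvious objection is that true amplification would fail too. However, the quoted Tm describes two separate strands meeting, whereas the fold is intramolecular and can form well above that temperature. There is therefore plausibly room below the conventional range, although guanidine may narrow it and positives may slow.

Most likely, the background is primer derived and the screen was too narrow to justify retiring the set. That the conclusion overreaches is fairly certain, while rescue by shorter arms is a reasonable but unproven expectation. The next order should contain FIP/BIP pairs with F1c and B1c shortened to Tm values near 58, 54 and 50°C, roughly 13 to 18 nucleotides depending on composition, with everything else unchanged. Run them beside one original pair and choose by the time gap between low copy positives and blanks, so that general slowing is not mistaken for better specificity.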